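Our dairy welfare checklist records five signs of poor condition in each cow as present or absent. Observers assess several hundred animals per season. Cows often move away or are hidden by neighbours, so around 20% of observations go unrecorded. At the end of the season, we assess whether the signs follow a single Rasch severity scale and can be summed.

1. Code unseen signs as missing and estimate the model by marginal maximum likelihood. Each cow then contributes only what was seen.
2. Run the Q1 fit test without adding best guesses. Choosing the likelier outcome for each cow and sign makes the records too predictable. A fresh fit cannot undo that, so a good checklist may fail much of the time, even if visibility was entirely accidental.
3. Check fit again among fully scored cows, since the unfilled analysis still rejects a little too often. Their parameter estimates may be biased if condition affects visibility.
4. If filled records are requested, draw "present" with probability 1/(1 + exp(δ − θ)), using cow severity θ and sign threshold δ. Drawing retains the variation that Q1 expects. Fill only cows with at least three observations, and publish the original thresholds.
5. Test the workflow before retiring a sign, because evidence for it is narrow. Simulate herds from the fitted model, hide observations both randomly and according to severity, and compare rejection rates and estimates before and after hiding them.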